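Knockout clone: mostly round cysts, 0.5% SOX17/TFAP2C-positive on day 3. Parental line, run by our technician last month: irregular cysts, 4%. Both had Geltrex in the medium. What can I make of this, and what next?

You can't call it a phenotype yet, because genotype, operator and run all changed together.

1. Run variation is likeliest, since density, Geltrex lot, handling and timing can affect both shape and induction. Compare when you each first added Geltrex, as waiting overnight favours round cysts with few germ cell-like cells. Run both lines side by side three times, with one operator and one cold medium mix. Add 4% Geltrex 2 hours after seeding, keep Y-27632 until 24 hours, and score on days 3 and 5 to catch delays.
2. The clone may be odd. If the gap persists, check its karyotype and test two more knockouts plus an unedited sister clone.
3. The gene may matter. Stain for ISL1 and include wells with 10 to 50 ng/mL BMP4. Missing ISL1 with rescue by BMP4 suggests faulty amnion-like signalling, while failure despite BMP4 suggests impaired competence. Confirm by re-expression.

If the parental line also drops, repeat alongside your technician.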